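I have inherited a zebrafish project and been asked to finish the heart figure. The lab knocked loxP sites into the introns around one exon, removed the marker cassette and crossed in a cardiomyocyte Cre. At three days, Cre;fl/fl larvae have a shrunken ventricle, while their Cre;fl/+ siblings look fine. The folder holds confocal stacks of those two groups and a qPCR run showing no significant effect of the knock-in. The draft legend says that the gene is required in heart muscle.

Images like these can arise in two ways. Cre may remove a working gene from heart muscle, or the knock-in may already have crippled it in every cell. Either way, siblings with one wild-type copy would look fine, so my two groups cannot distinguish the explanations. The clean design does not decide it, since introns can carry enhancers and splicing signals. Nor does qPCR, which can amplify RNA that never yields protein. I don't know how often alleles fail this badly, so I need to test ours.

The fish that matter most are homozygotes without Cre. I will first incross Cre-free heterozygotes and compare the number of homozygous juveniles with a quarter of the total. If they are scarce, I will genotype embryos to find when they drop out.

Then I will measure ventricles at three days in four groups: wild type, Cre;fl/+, fl/fl without Cre and Cre;fl/fl.

I also need adjacent sections from a stage before the ventricle deteriorates, one for in situ hybridization and one for antibody staining. Zebrafish often have duplicate genes, so I must check that the antibody does not see a paralog. RNA without protein in Cre-free homozygotes would implicate the allele. RNA disappearing after Cre would tell me only that recombination happened, leaving the cause of the defect open.

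Last, I will look outside the heart for defects known from null fish. Finding them without Cre would support widespread loss of function.

The legend depends on those Cre-free homozygotes. If their protein and hearts are normal, it stands, once a reporter confirms where Cre acts. If they are intermediate, I will disclose the weakened allele and assign only the additional shrinkage to deletion. If they are as bad as the mutants, we have a useful constitutive hypomorph, and naming heart muscle must wait for a new allele or a cardiomyocyte-specific rescue.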